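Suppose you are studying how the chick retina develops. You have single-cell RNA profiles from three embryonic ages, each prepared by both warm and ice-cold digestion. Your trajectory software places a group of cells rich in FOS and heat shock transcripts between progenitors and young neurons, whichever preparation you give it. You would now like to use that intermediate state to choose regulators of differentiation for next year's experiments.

Your whole candidate list depends on that state existing in the embryo. Finding it twice feels reassuring, but cells on ice still transcribe. They can switch on heat shock genes, along with genes peculiar to cold, so both digests could have manufactured your intermediate. We know this from just one system, which is a reason to test the retina yourself.

Put 10 mM 4-thiouridine in the buffers for a half-hour digestion in the dark. Replicate every age, since the response changes with development. Run unlabeled digests for background, and label intact embryos equally long before homogenizing their retinas. That last control matters because real regulators often turn over quickly and will be labeled anyway.

Fix the cells in 80% methanol, give them 10 mM iodoacetamide overnight at room temperature, and quench with DTT. New RNA now reads with T-to-C conversions. Compare each gene's conversions per sequenced reference T with your controls. Then drop molecules carrying at least two conversions, recluster with the same settings, and rebuild the trajectory at several cutoffs.

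If the intermediate vanishes and its markers were heavily labeled only during digestion, choose other candidates. If it survives, remember that labeling misses some new RNA.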